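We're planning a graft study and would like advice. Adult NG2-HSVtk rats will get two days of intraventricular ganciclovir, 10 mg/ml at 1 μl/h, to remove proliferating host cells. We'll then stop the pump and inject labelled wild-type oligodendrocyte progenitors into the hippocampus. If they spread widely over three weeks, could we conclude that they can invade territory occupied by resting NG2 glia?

Your claim depends on the resting cells sitting still while their proliferating neighbours are removed. In a tissue that maintains its own numbers, losses wake the reserves. If whatever killed the first dividers is still present, it can consume those reserves too.

For your hosts, two days of uninterrupted drug probably allows repeated rounds of replacement and death. The graft may arrive in vacant tissue, and you would credit it with overcoming competitors that weren't there.

Although under 1% of NG2 glia normally divide at once, your pretreatment can take out around 85% of the hippocampal population by the first day and upwards of 99% by the second. Assume nearly empty territory until you have checked, which you should do because the evidence across labs is mixed. Take a separate group on grafting day and count NG2/Olig2 double-positive cells at the intended injection site against vehicle controls. A count at three weeks won't substitute, since host cells might return after withdrawal. To test invasion of occupied territory, graft vehicle-infused hosts as well, and base that claim on them.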